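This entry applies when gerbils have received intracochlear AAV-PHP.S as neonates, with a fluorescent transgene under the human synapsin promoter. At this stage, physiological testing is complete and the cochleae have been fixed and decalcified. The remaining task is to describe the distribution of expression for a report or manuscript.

Scoring only the ganglion can miss expression in most inner hair cells, which this promoter does not prevent.

1. Cut 220 µm sections perpendicular to the modiolus, because thin axial sections barely sample the hair cell row.
2. Retain one per turn showing the row and its neurons, so both are assessed together.
3. Stain for the reporter, calretinin and parvalbumin to assign expression to cell types.
4. Count positive and total cells of each type in confocal stacks, including untreated controls, since percentages alone conceal cell loss.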